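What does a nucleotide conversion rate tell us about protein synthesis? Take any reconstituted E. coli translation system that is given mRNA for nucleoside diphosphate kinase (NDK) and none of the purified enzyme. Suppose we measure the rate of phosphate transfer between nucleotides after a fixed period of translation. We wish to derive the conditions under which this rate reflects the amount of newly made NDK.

With substrates in excess, rate = kN + T + P + R. Here kN comes from new enzyme, while T, P and R are activities carried by trigger factor, other proteins and ribosomes. Withholding purified NDK removes none of those three.

T can be large and survive stringent repurification. This is known for one laboratory's preparation and protocol, so treat others as possible carriers. Since peptide synthesis needs no trigger factor, omit it, making T zero. Reduce P with two stringent affinity columns and R by washing the ribosomes. Then obtain kN by subtracting the rate without mRNA.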